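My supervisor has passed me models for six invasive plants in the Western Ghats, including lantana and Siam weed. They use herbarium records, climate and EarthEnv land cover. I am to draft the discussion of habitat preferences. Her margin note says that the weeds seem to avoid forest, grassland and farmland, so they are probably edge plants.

Avoiding all three makes me uneasy. These scores partly record agreement between source maps, and disputed pixels score weakly for everything. Edges would look like that, but so would mislabelled ground or thickets that match no class.

I'll tabulate response directions for all six weeds together to see whether any class rises. Then comes the essential job of computing C, the maximum class score per pixel, with open water removed and unused land classes restored. I'll view it alongside each suitability map, especially over the cloudy escarpment, and see whether presences fall below the background distribution. No fixed cutoff is available.

If they do, I'll write that these weeds are predicted mainly where cover is uncertain, and leave preference unclaimed. She could still be right, but showing it takes field records or independent, detailed imagery. A diversity index from these scores would be circular.

I'll also try climate alone, and canopy measurements in place of land cover, checking area, overlap and AUC. I shouldn't assume that either will prove better.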